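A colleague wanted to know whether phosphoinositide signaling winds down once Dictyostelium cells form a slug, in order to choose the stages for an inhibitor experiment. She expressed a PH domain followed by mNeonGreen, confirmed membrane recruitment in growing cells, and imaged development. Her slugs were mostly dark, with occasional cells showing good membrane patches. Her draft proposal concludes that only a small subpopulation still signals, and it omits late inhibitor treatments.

The late treatments should stay until the reporter is validated. Reduced signaling should release the probe into the cytosol, whereas these cells have lost fluorescence altogether. In Dictyostelium, constructs ending in mNeonGreen can perform well during growth and then go largely dark in slugs. The free C-terminus is the suspected cause, and the apparent subpopulation may simply be cells that kept their probe.

She should replace the terminal mNeonGreen with Achilles. If the domain tolerates an N-terminal tag, she should also build mNeonGreen-linker-PH, although rescue by reordering is known only for Lifeact. Changing promoters is unlikely to help.

Because the fading is not seen consistently across laboratories, she needs to compare all three constructs herself with identical vector, promoter and acquisition settings. For each, she should sample anterior and posterior regions in about ten slugs, then divide their median background-corrected intensity by that of growing cells. A ratio well below the Achilles value points to the tag. Membrane recruitment can guide the inhibitor schedule once a probe stays visible and agrees with an independent marker.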